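## Lost MYO7A staining does not prove hair cell death

Ototoxicity experiments usually count MYO7A-positive cells as surviving hair cells and read lost staining as death. After cisplatin, that inference is unsafe. In neonatal mouse cochlear explants, 24 h in 500 μM cisplatin leaves MYO7A barely detectable, yet nearly all hair cells remain, with normal nuclei and no cleaved caspase-3. Staining returns almost fully after 24 h without drug.

## How to score survival

Count by phalloidin and intact nuclei, which reveals the cells MYO7A misses.

Fix explants for 25 min in 3% formaldehyde and block for 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin. Incubate overnight with anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200), then with secondaries (1:100) and 0.25 μM phalloidin for 1–3 h. Add Hoechst and collect confocal stacks, including high-gain MYO7A.

Count along 100 μm of basal turn in at least four organs per condition, including untreated controls. Use side views to assign caspase-3 signal to the correct layer, because supporting cells are strongly positive at 500 μM. Give parallel explants 24 h without drug to see whether staining returns and cells persist.

## Why the signal fades

Cisplatin suppresses protein synthesis in these hair cells within 4 h, so a likely explanation is that MYO7A is not replaced as it turns over. Faster degradation or epitope masking is also possible. Structural counting works whichever is right.

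## Checking another system

Count the same treated and control fields by MYO7A and by phalloidin plus intact nuclei. Agreement means MYO7A is adequate for that condition, while higher structural counts after treatment mean you should use those and confirm with a washout.

## Where this applies

This behavior is established in the basal turn of P3–4 CBA/J mouse explants. Hair cells also remain, with faint MYO7A, when 500 μM cisplatin is combined with 100 μM gentamicin. MYO7A remains usable at 4 h, even at 750 μM cisplatin. Lower doses also cause fading, but there it precedes real death: hair cell loss rises with dose up to 250 μM before nearly disappearing at 500 μM.

Structural counts establish presence, leaving function and survival beyond one day of washout unknown. Adult ears, in vivo exposure, other species and other markers are untested, so treat marker loss there as ambiguous.

By default, score hair cell survival after cisplatin from phalloidin and nuclear morphology, without requiring MYO7A positivity.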